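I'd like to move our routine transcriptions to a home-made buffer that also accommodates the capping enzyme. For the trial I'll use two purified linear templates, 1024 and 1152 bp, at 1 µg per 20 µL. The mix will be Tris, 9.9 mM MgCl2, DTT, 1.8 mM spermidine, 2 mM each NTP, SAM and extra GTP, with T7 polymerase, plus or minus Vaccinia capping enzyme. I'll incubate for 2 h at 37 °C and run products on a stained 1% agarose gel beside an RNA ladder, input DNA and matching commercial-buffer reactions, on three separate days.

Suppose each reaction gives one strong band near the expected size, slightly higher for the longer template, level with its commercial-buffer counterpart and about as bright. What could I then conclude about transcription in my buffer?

The first question is whether the band really is the intended RNA. T7 polymerase can generate RNA without the intended template, but such products are usually heterogeneous and arise mainly when proper template is scarce. To mislead here, they would have to form a single strong band, follow the 128 bp difference between templates and match the commercial reactions on three days. That is implausible.

Residual DNA also takes up stain, since no DNase step is included. However, it amounts to only 50 ng per microlitre of reaction, and the input lane shows its position and brightness. On a native gel, a 1 kb duplex normally runs more slowly than its transcript. Template could explain the result only if the product matched that input band and the commercial reactions had failed too.

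Brightness is a coarse measure, particularly for strong bands, so a modest yield difference could go unnoticed. A large loss would be apparent at equal loading and an unsaturated exposure.

The supported conclusion is that the home-made buffer allows template-directed synthesis of apparently full-length RNA from both templates, at yields roughly comparable to the commercial buffer, with or without capping enzyme. It is suitable for routine transcription of templates like these. Whether the RNA is capped needs a separate assay, because a cap produces no visible shift on this gel.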